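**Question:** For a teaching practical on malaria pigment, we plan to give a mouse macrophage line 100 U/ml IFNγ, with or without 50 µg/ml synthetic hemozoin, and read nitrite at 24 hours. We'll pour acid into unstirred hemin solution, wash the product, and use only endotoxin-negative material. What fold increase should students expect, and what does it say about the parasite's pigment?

**Best answer:** Endotoxin is the usual suspect, but your screening covers that. I'd look instead at dosing a solid by weight after letting it precipitate abruptly. Sudden precipitation tends to give finer particles, and finer particles offer cells more surface per microgram.

Your method favours aggregates of crystallites around 0.1 µm, whereas the parasite's measure 0.5–1 µm. Expect roughly three times the nitrite of IFNγ alone, where parasite-sized synthetic crystals give about twice, probably because of that surface difference. Students would credit the parasite with a number that depends on your pouring.

Nanocrystals overstate parasite-sized crystals, but don't teach that they overstate natural pigment, which carries lipids and can be more active than acid-precipitated material. Stir while dissolving, add propionic acid dropwise over 20 minutes to about pH 4, then stop stirring and hold at 70°C for 18 hours. Confirm 0.8–1.0 µm crystals by scanning electron microscopy. Before the handout says anything about natural pigment, test some alongside at equal heme doses.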